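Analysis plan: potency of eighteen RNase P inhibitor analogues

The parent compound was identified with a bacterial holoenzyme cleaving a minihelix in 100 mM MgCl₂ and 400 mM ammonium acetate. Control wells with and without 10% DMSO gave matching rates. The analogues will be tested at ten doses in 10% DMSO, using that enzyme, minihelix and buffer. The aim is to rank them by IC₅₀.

DMSO will be retained. Solvent inhibition becomes a concern on moving to a pre-tRNA-like substrate in lower magnesium and salt, where tolerance can fall from 30% to about 2% and PEG 200 stocks may be needed. Here, substrate and buffer are unchanged, and the existing controls already cover the intended DMSO level.

We will therefore take initial rates from the linear phase, subtract no-enzyme background, normalize to vehicle and fit dose-response curves as usual. Analogues will be ranked by their minihelix IC₅₀ values, reported with confidence intervals.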